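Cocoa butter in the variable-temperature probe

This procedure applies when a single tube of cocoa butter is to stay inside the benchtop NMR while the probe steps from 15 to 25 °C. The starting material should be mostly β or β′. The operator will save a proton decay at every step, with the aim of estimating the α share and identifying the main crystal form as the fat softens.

1. Record 100 µs of free induction decay, then CPMG echoes to capture the liquid.
2. Fit non-negative amplitudes of the grids below. Single-fixed-sinc fitting misassigns roughly a fifth of the signal to α on one 23 MHz instrument; expect that here.
   - Give α 20 linearly spaced exp[−½(t/T)²] terms (T = 11–13 µs).
   - Give β/β′ 40 linearly spaced exp[−½(Bt)²]·sin(At)/(At) terms (A = 0.145–0.190 µs⁻¹), fixing B after optimising from 0.06 µs⁻¹.
   - Give β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) 100 log-spaced exponentials each.
3. Divide class sums by the total. These are semi-quantitative, so verify important calls by diffraction.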